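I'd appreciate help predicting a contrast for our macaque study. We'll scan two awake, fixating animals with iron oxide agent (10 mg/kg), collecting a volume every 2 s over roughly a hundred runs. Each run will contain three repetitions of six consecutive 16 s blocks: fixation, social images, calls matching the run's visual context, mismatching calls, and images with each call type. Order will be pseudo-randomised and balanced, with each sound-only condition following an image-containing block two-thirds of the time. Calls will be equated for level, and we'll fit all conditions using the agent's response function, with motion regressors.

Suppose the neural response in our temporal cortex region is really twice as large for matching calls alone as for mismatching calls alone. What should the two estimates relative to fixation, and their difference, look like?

The first comparison is between block length and vascular recovery. The blood-volume response measured with iron oxide begins within seconds but has a tail lasting tens of seconds, so a 16 s block carries appreciable signal from its predecessor. If images drive this region strongly, that remainder could rival the response to calls. However, all conditions are fitted with the agent's response function, which assigns the tail to the block that caused it. Only the error in that function remains, and both sound conditions follow images equally often. As a rough illustration, a shared residual of 0.2 units would turn responses of 2 and 1 into 2.2 and 1.2, reducing the ratio to about 1.8 while preserving the difference.

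Saturation and clearance could also alter the scale. A dose of 10 mg/kg is in the usual working range, and sensory signal changes of roughly a few percent or less are small enough for an approximately linear readout. The agent clears over hours, whereas a run lasts 288 s, or 144 volumes. Changes in concentration within or between sessions therefore scale both interleaved conditions almost equally. About a hundred runs supply roughly 300 blocks per condition, which should largely offset the efficiency lost to the slow response.

Both estimates should therefore show activation relative to fixation, with matching calls about twice as large as mismatching calls, and a difference about equal to the mismatching response itself. For illustration, 0.5% for mismatching calls would imply about 1% for matching calls and a difference of 0.5 percentage points. Increased blood volume lowers the raw signal with this agent, so these are signal decreases, which appear as positive estimates and a positive matching-minus-mismatching contrast under the usual sign inversion.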